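This entry covers staining circulating tumor cells (CTCs) for DLL3 to predict benefit from tarlatamab in previously treated, extensive-stage small cell lung cancer. With an antibody to DLL3's cytoplasmic tail, reading a low score as ruling out benefit misses a minority of patients who respond or stabilize. A tumor can respond even when CTCs are plentiful and negative and cell-line controls work. The usual reading is still right most of the time: high scores predict response or stable disease, and roughly three quarters of low scorers progress.

An antibody reports only its own epitope, and tarlatamab binds DLL3's extracellular domain. When abundant negative CTCs accompany a response, their transcripts can lack a normal tail splice variant. That change probably prevents the stain from binding while leaving the drug's target on the cell surface.

One way to score samples is to deplete blood cells from 10–20 mL of pretreatment blood, fix the remaining cells in 0.5% paraformaldehyde for 10 minutes, and stain with the tail antibody at 0.375 μg/mL, titrating for your reagent. Count cells that lack leukocyte markers and carry DLL3, epithelial markers or both, since most DLL3-positive CTCs lack epithelial staining. Divide DLL3-positive CTCs by all CTCs, and call fractions below 25% low. Reserve cells for restaining and RNA.

When plentiful CTCs are negative, stain split aliquots with the tail antibody and a validated extracellular antibody, alongside positive and negative cell lines. If only the extracellular stain is positive, sequence the transcript's tail-encoding region. The first fix to try is then an antibody matched to the drug's binding site, with the cutoff revalidated.

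Even a negative result for both domains describes only the sampled cells. DLL3 expression varies within tumors, so consider testing tissue if treatment depends on the answer.

The predictive pattern above applies to one tail antibody on CTCs enriched by blood-cell depletion. With other antibodies, cancers or drug targets, compare the stain's and drug's epitopes as a cheap precaution, and run the paired stain before replacing an assay.

By default, keep using the tail stain and treat a low score as unfavorable. Report negative cells as "DLL3 cytoplasmic epitope not detected", check the extracellular domain when they are plentiful, and do not withhold tarlatamab on the tail stain alone.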